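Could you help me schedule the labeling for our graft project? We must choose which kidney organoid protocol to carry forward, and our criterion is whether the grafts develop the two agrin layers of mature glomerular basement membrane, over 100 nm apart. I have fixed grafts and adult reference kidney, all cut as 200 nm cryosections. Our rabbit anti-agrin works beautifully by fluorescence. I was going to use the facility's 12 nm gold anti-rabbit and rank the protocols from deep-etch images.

Order two more reagents before you start: unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG. You will use the first as a bridge between your primary and the gold.

The facility's conjugate may leave too few particles to reveal layers, however good the fluorescence. The likely reason is poor entry of bulky gold into dense matrix, so you could mark a mature graft as a failure. Plain IgG may reach the buried primaries and present more sites that gold can bind.

On day one, refix the mounted sections at room temperature in 4% paraformaldehyde for 20 minutes. Wash, quench with 50 mM glycine/PBS, and leave in 2% IgG-free BSA/PBS overnight at 4°C. Avoid goat serum, because anti-goat gold binds its IgG.

On day two, apply the anti-agrin in that blocking solution and leave it overnight at 4°C.

On day three, work at room temperature. Wash in three changes of PBS, 20 minutes each. Apply the bridge, taking two to three hours at your fluorescent secondary's concentration as a first guess, and repeat the washes. Incubate for two hours in the anti-goat gold, diluted about 1:15 in blocking solution. Wash in three changes of PBS, 10 minutes each, and fix with 2% glutaraldehyde before deep-etch processing.

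Run this on adult kidney first, since the improvement has not been well quantified. Titrate the bridge by particle counts per length of membrane, including sections without primary, without bridge, and with your original two layers. An exposed surface antigen will help you separate bad reagents from poor access.

Rank the grafts once the reference shows both layers clearly, ideally in agreement with super-resolution fluorescence. The bridge lengthens the linkage by up to roughly 10–15 nm, so score whether layers are present and disregard spacing differences of 10–20 nm.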